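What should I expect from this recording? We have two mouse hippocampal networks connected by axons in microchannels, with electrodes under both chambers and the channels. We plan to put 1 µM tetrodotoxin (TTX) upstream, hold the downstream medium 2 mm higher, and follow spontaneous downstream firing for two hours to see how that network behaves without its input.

A conduction blocker beside a connecting pathway makes me ask whether the measurement needs that pathway. If it does, a little stray drug can erase the signal. In these devices, upstream TTX removes most downstream responses to channel stimulation, probably by seeping onto the stimulated axons.

You, however, are measuring spontaneous firing. The downstream network generates that itself, and silent incoming axons are just what you want. Under your conditions, downstream activity holds steady for about three hours, which covers your session.

Expect a quiet upstream chamber and continued, stable firing downstream. Go ahead with TTX, taking a baseline first and discarding the usual 20 minutes after handling.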